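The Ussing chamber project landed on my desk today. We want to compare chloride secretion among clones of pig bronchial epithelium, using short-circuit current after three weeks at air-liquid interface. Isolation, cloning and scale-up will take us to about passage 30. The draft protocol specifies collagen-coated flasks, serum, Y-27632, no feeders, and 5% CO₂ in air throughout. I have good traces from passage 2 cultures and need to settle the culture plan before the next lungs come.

A current recording needs an unbroken sheet, so I should work backward from day 21. Those good traces came from young cells, which are fairly indifferent to expansion oxygen when Y-27632 is present. After thirty passages in air, I should expect nearly every sheet to peel away before recording day, however vigorous the clones look. No choice of differentiation oxygen would undo that.

I am therefore splitting the protocol. Isolation, cloning and scale-up go into 2% O₂, 5% CO₂ and balance nitrogen at 37 °C, with 10 µM Y-27632. I will load the chamber inserts with 200,000 cells/cm², airlift at confluence two to four days later, and differentiate at ambient oxygen. The inhibitor stays, because old cultures tend to open gaps without it.

This approach has little replication behind it, and clones may vary. I will freeze backups and qualify each clone at its recording passage, following area-corrected, blank-subtracted resistance for three weeks with and without inhibitor. Those that stay sealed and show cilia and mucins can go into the chambers.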